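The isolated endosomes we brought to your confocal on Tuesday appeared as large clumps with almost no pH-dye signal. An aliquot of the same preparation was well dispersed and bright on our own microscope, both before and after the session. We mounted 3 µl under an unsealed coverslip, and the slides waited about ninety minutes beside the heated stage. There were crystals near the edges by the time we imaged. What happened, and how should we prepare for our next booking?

The slides almost certainly dried out. The crystals indicate concentrated buffer, which would clump the endosomes and collapse their pH gradient, and the warmth made it worse. Your good aliquot shows that the preparation was fine.

For the next booking:

- Bring the sample in a tube on ice, in the dark, and mount each slide just before imaging.
- Use 10 to 20 µl in a sealed spacer chamber, or 200 µl in a lidded glass-bottom well. Avoid nail varnish, whose solvents can damage membranes.
- Keep the stage heater off unless needed, and image within about 15 minutes.
- Bring MgATP (1 to 2 mM final) if you normally use it.

If a fresh mount is dispersed but dim, we should check our laser and detection settings against your dye.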